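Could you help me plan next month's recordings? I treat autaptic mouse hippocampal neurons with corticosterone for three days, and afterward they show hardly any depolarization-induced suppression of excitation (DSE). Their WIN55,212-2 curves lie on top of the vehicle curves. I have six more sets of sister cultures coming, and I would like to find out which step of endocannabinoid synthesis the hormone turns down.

A high-efficacy agonist like WIN can produce a normal curve, down to its EC50, even when CB1 works too poorly to support DSE. Receptor reserve is the likely explanation, so your data do not yet implicate synthesis.

Spend your first cultures on 2-AG and THC. Give 2-AG at about 0.1–10 µM, widening the range until both groups plateau. Give the partial agonist THC at 0.01–1 µM, stimulating at 0.1 Hz because faster rates blunt its action. Express inhibition as 100 × (1 − drug amplitude/baseline amplitude), then compare logistic EC50s and maxima.

If both ligands have weakened, conclude that CB1 function is reduced, without claiming fewer receptors. Check degradation by repeating submaximal 2-AG in 1 µM JZL184, which should prolong DSE. Check specificity at A1 receptors with 30 nM capadenoson and 10 nM cyclopentyladenosine. If both cannabinoids act normally, start your synthesis experiments.

Evidence for this dissociation is thin and differs among labs, so rerun WIN alongside at 0.1 Hz to see whether it holds for you.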